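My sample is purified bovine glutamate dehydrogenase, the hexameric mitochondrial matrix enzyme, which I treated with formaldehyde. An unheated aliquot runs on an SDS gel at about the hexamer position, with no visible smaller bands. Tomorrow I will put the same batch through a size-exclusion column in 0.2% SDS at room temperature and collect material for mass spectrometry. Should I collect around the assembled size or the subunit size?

Your gel already shows that this batch stays assembled in SDS. Matrix complexes can elute as monomers when fixation in cells leaves their subunits unlinked, but yours are demonstrably joined, so plan around the hexamer. Calibrate the column in your running buffer, since denaturation changes apparent size, and follow absorbance at 280 nm. Collect across the main early peak, keeping any void material separate. Keep the sample at or below 37 °C until it is fractionated, then reverse the crosslinks at 95 °C for analysis.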